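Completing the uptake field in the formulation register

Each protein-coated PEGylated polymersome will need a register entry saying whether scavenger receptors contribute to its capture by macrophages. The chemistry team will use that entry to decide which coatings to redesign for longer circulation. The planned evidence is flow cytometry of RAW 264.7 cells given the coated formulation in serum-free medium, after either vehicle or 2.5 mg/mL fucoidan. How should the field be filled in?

1. Require matching uncoated particles, tested alongside with vehicle and the same fucoidan dose. This treatment raises uncoated polymersome uptake in these cultures, so coated data alone could wrongly clear a coating.
2. Use washed cells without serum, which keeps the uncoated particles free of serum proteins.
3. Allow 30 minutes for pretreatment and 2 hours for uptake, both at 37 °C. Keep the full dose, since weaker ones can miss inhibition.
4. Subtract cell-only fluorescence from the medians to isolate the particle signal. Check viability and surface SR-A1, because changes in either would affect the reading.
5. Enter "coating-dependent, fucoidan-sensitive route supported" when uncoated uptake rises and coated uptake falls. Naming a receptor requires a specific test.
6. Read coated results normally if uncoated uptake is steady. If it drops, do not blame the coating alone, because inhibition occurs without it.
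7. Enter "unresolved" when uncoated uptake rises and coated uptake does not fall. That pattern cannot exclude receptors, so keep the coating under consideration for redesign.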